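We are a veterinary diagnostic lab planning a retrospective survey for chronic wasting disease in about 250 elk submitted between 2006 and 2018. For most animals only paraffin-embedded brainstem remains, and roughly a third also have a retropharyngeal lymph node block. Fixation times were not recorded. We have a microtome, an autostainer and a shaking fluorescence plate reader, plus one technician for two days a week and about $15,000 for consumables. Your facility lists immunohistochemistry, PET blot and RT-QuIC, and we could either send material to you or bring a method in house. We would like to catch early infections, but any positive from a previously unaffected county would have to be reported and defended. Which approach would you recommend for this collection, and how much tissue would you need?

I would use immunohistochemistry (IHC) on every brainstem and available node. It is an accepted confirmatory test, tolerates variable fixation and shows deposits in an anatomical pattern you can defend.

Your budget allows about $45 for each of roughly 335 blocks. Cut in house and send us slides, unless your autostainer already runs a validated prion protocol. If you do stain them yourselves, use F99/97.6.1 with formic acid and heat retrieval, plus known positive and negative elk in each run.

- Cut five sections at 4 to 5 µm per block onto charged slides, covering H&E, IHC and spares. Keep the remaining block for confirmation.
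- Check that the obex includes the dorsal motor nucleus of the vagus and that nodes have at least six follicles. Otherwise, report unstained samples as inadequate.
- Pilot 20 blocks spanning the years before committing.

Nodes often turn positive first, so report brainstem-only animals separately, as early infections may be missed.

RT-QuIC may find additional cases, but unknown fixation weakens its negatives, and a positive would not stand alone. Reserve it for equivocal or priority animals, sending two or three 10 µm scrolls. Trim each block's face with a new blade and cut the scrolls with another, since microtome carryover can give false positives. Include known negative elk blocks so we can set the dilution, as concentrated fixed brain can react spuriously. PET blot helps with ambiguous staining but is laborious for screening.

Before starting, agree on reporting and reference laboratory confirmation with your state animal health and wildlife authorities.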